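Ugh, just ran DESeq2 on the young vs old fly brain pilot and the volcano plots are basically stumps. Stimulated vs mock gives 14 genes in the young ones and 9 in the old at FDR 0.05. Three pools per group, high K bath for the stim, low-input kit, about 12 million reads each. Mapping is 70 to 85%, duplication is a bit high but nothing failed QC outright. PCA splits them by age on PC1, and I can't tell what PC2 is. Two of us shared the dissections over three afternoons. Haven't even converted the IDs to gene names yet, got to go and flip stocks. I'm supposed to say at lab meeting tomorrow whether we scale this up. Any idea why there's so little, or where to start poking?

I suspect a modest response buried in dissection noise, with only three pools to detect it. How long was the bath? An hour or less may be too early, since high K induces genes in fly brains more slowly than optogenetic firing and needs about 90 minutes. Convert the IDs and plot Hr38 and sr counts per sample first, since they help separate the possibilities:

- If both rise strongly, the stimulation worked and power is the likely limit. Colour the PCA by afternoon and dissector, and add whichever matters to the design, provided it isn't confounded with treatment. Fit all twelve samples together and test stimulation across ages.
- If both are weak or flat, suspect the buffer or timing. A small rise with mostly heat-shock genes as hits suggests early harvesting. If the markers look high in mocks too, handling may have induced them. Try fresh saline and qPCR at 60, 90 and 120 minutes, as the peak time is uncertain, including time-matched mocks and freshly dissected brains.
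- If one or two samples go backwards, check the records for swapped labels.
- If counts are erratic and PC2 tracks duplication or genes detected, the libraries are probably low in complexity. Use more brains per pool, since deeper sequencing won't help.

Tomorrow I'd recommend one small qPCR time course before scaling up. If the markers respond and the adjusted model or a longer bath helps, go ahead with five or six pools per group, with each person dissecting all four groups each session. Don't present 14 versus 9 as an age effect, as that gap could easily be chance.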